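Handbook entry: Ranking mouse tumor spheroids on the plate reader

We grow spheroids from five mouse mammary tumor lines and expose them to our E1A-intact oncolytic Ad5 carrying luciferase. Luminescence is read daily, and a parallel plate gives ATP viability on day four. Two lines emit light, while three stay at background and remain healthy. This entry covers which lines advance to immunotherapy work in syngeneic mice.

1. Retain all five for now. Mouse cells can admit the virus and stall after early gene expression, which both plate assays can miss.
2. Infect at 0, 10, 100 and 1,000 PFU per cell. Include permissive human cells to validate detection and an immediately washed sample to reveal carryover.
3. Blot for E1A at 24 and 48 hours. **Advance every line with new E1A, regardless of luminescence**, because it demonstrates entry. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control.
4. Reject a line only if the top dose gives no E1A while the human control works.
5. Dissociate spheroids given about 100 PFU per cell and compare live-cell MHC I and CD80 with mock, since both can rise without any light output.
6. Confirm efficacy in immunocompetent mice against vehicle, UV-inactivated virus and unarmed vector. Nonluminescent lines may respond, but the supporting evidence is narrow, so each pairing needs testing.
7. Use the plate readings to assign roles, because payload and oncolysis experiments still require expression and killing.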